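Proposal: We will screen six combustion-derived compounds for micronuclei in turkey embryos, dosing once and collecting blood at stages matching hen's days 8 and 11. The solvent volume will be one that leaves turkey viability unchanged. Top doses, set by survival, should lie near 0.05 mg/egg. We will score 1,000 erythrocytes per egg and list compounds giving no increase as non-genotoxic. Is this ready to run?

Review: Solvent injury is the obvious objection, but your choice of a harmless volume answers it. My concern is that the exposure is set by what the organism can survive, which need not be enough to produce a signal. If a substance kills at a lower dose than it measurably does anything else, every group left to score looks normal. With your embryos limited to about 0.05 mg, a true genotoxin could land on the non-genotoxic list while the controls behave perfectly.

This happens in hen's eggs. Benzo[a]pyrene is strongly toxic at around 0.03 mg/egg on day 8 and reads negative, yet on day 9 roughly ten times as much is tolerated and it is clearly positive. Hence a day-8 negative with strong toxicity under 1 mg/egg calls for a day-9 retest. The evidence covers few compounds and the tolerance is unexplained, so I can only suspect that turkeys behave similarly.

Please add a contingency before starting. For each highly toxic negative, run a new range-finder with a single application at the turkey equivalent of day 9, exceeding ten times the earlier limit where solubility allows. Where the limit rises, test three or more doses up to it, with solvent and positive controls and the sampling stage unchanged. Do not budget for daily redosing instead, since it has no established detection advantage in hens. Where the limit stays put, list the compound as unresolved.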